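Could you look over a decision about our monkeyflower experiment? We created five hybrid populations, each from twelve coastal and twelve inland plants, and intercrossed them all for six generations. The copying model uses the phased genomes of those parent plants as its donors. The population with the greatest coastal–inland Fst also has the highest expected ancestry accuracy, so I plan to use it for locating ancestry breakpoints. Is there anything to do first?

The parent plants themselves serve as your donors, which makes your reading straightforward. Divergence and accuracy can come apart when a model relies on outside panels that resemble both ancestors equally, but yours has direct access to the parental haplotypes. Because the crossing design is also uniform, higher Fst should mean better resolution. Proceed with the population you chose. Apply your normal genotype and phasing filters, locate the switches in ancestry, and report each breakpoint as the interval between confidently assigned markers on either side.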